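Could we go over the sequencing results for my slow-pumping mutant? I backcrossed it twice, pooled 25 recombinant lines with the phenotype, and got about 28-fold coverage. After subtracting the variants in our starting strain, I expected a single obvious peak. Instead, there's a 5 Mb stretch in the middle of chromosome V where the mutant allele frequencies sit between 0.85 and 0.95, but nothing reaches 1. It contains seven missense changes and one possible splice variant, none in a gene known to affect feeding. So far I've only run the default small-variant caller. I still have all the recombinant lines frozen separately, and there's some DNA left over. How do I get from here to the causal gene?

You probably have the right region, with a few misclassified or heterozygous lines diluting the pool. Broad peaks are normal in the middle of V, where recombination is low.

Thaw the lines, recount pumping blind, and genotype each at four or five variants across the interval. Drop lines that pump normally, and find the segment homozygous in all the convincing ones.

Meanwhile, run Manta or Delly on your existing reads and inspect the region in IGV against the parent, because your caller could have missed a deletion or transposon insertion. Check filtered and poorly covered sites too.

Prioritize the splice variant or any gene disruption that survives mapping. Test by complementation, if recessive, or transgenic rescue, then confirm with CRISPR. If too many candidates remain, collect more recombinants between flanking markers.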